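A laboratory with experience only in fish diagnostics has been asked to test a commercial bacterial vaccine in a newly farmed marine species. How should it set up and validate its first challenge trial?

Start with an injection challenge, and show that it works reproducibly in unvaccinated fish before testing the vaccine. Allow about six months and involve an experienced challenge facility, because husbandry and containment will be the main gaps. Without suitable tanks and effluent disinfection, contract out the live work and do the bacteriology yourselves.

1. Obtain ethics and biosafety approval, with humane endpoints and at least twice daily checks.
2. Source one unvaccinated cohort, screen it for infection and acclimate it for two weeks. Confirm that it tolerates anaesthesia and marking.
3. Choose a recent isolate from disease in this species, check that its serotype matches the vaccine, and freeze single use stocks at minus 80°C. Standardise culture conditions and plate count every inoculum.
4. Pilot four tenfold doses plus saline, using 10 to 15 fish each and typically 0.1 mL intraperitoneally. Observe for 14 to 21 days, aiming for 60 to 80% reaching the endpoint.
5. Repeat the chosen dose in duplicate tanks with an independent culture. Accept the model if results agree within about 20 percentage points, saline controls stay healthy, and affected fish yield the organism.
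6. Check vaccine safety in a small group, then randomise fish to the label dose or a sham. Allow the manufacturer's interval, often 400 to 600 degree days.
7. Challenge about 20 marked fish per group in each of four mixed tanks, with staff blinded and an unchallenged tank alongside.
8. Report relative percent survival with confidence intervals, accounting for tank, and score injection site lesions. Agree on success beforehand, with 60% relative survival a common benchmark.

Keep spare unvaccinated fish to recheck the dose shortly before the main challenge, because susceptibility changes as fish grow.

Immersion or cohabitation is better for dip or oral vaccines, or claims about natural infection, but needs more piloting. Both can fail if the bacterium crosses intact skin poorly, as Photobacterium damselae subsp. piscicida appears to in yellowtail kingfish. If raising the bath dose doesn't help, pilot a small, standardised wound before immersion, under anaesthesia and with ethics approval. Immersion is also the better starting point for surface pathogens such as Tenacibaculum.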